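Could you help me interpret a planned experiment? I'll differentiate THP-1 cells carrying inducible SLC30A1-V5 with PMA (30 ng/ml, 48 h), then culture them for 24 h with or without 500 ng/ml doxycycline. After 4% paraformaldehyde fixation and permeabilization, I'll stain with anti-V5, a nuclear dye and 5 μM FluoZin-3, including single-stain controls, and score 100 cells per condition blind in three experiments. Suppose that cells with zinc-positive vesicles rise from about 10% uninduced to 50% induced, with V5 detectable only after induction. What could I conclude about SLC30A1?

Induced cells differ from controls in both SLC30A1 expression and doxycycline exposure, so the drug deserves consideration first. Tetracyclines bind metals and fluoresce weakly. However, 500 ng/ml is only about 1 μM, serum buffers the available zinc, and most free drug will wash out during processing. To explain the result, the remainder would have to create distinct puncta in an extra 40% of cells, which is much less likely than an effect of overexpressing a zinc transporter. Doxycycline-treated parental cells would check this directly.

The staining order matters more for interpretation. FluoZin-3 reports accessible, loosely bound zinc, and fixation and permeabilization can release or redistribute that pool. The signal therefore represents what survives processing. Losses could be substantial, but in identically handled samples they would more readily erase a difference than create a fivefold one. The percentages should consequently not be taken as those in living cells. Live imaging with FluoZin-3 AM, with loss of signal after the chelator TPEN, would confirm that the puncta contain zinc and precede fixation.

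The supposed result would support the conclusion that SLC30A1 overexpression promotes zinc accumulation in vesicle-like compartments in PMA-differentiated THP-1 cells. The effect is a rise of 40 percentage points in positive cells, which does not mean five times as much zinc. Although SLC30A1 is best known as a plasma membrane exporter, the same transport direction on an internal membrane would load the vesicle lumen. V5 staining around the puncta would favour that direct explanation, but the counts alone establish neither direct loading nor a requirement for endogenous SLC30A1.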